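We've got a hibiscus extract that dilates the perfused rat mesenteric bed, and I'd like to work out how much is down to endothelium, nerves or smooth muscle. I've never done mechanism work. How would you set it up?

I'd remove the endothelium and sensory nerves separately, then together, treating what survives as direct smooth muscle action.

Perfuse with gassed Krebs at 37 °C and 5 mL/min, and raise pressure by 60 to 80 mmHg with methoxamine (about 3 to 10 µM). Run an extract dose-response curve, treat, restore comparable tone and repeat. Finish with 100 µM papaverine to define full relaxation. Allow about six beds per group, including vehicle time controls.

For endothelium, perfuse sodium deoxycholate (1.8 mg/mL) for 30 seconds and wash for 30 to 45 minutes. Acetylcholine dilation should disappear while nitroprusside still works. Practise first, because overdoing it damages muscle.

For sensory nerves, give 1 µM capsaicin for 20 minutes, wash out, and confirm that a second challenge does nothing. The effect lasts, so those beds cannot serve as controls afterwards. Capsaicin can also suppress endothelial nitric oxide (NO) while prostanoids keep acetylcholine dilation looking normal. So if it reduces your response, compare capsaicin and vehicle again with L-NAME (100 µM, 45 minutes) and indomethacin (10 µM) in both groups. A persisting difference supports a nerve contribution.

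Compare the losses against time controls, remembering that overlapping pathways needn't total 100%. If endothelium matters, try L-NAME, then add indomethacin, then apamin (100 nM) with TRAM-34 (1 µM). If nerves seem to matter, try CGRP(8-37) at 1 µM in beds without capsaicin. If muscle dominates, relaxation of 60 mM KCl tone suggests reduced calcium entry or sensitivity, while lost relaxation suggests potassium channel opening.

Hibiscus extracts can be very acidic, so neutralize yours, include a matched vehicle and use one batch throughout.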